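Picture a tube of brown wood hydrolysate growing paler as bacteria multiply in it, probably because they break down its coloured compounds. The cells add cloudiness while the liquid loses colour, and the photometer reports only the sum. Growth can read as zero, however many tubes you run. Replication cannot remove a background that slides the same way each time.

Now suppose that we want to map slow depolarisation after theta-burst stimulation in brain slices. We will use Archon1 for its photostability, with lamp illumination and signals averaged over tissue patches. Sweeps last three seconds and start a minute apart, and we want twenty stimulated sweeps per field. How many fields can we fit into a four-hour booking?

You want to say twelve. But that assumes repetition is all we need, and we too are summing a target and its surroundings. For cloudiness, read the indicator's rise. For the paling broth, read the slice's own fluorescence, which is probably fading. Twenty sweeps would give us a beautifully smooth underestimate, and we might map active regions as silent.

We cannot spin out the background as a microbiologist can spin down a culture, so we must spend time measuring the drift. Archon1's stability in single cells under a laser does not predict its baseline in lamp-lit tissue. The evidence is modest, but budget for a 4–5% fall per sweep, around double a typical evoked response.

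Alternate your twenty stimulated sweeps with twenty unstimulated ones, equally long and equally lit, and subtract the averages. Add a few more unstimulated sweeps to test whether the correction leaves them flat. That makes about forty-five minutes per field, so book for five at most, and fewer once you allow for changing slices.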